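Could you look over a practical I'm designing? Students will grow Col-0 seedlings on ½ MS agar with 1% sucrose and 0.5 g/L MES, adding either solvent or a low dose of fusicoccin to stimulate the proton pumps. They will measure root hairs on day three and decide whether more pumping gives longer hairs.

A quick verdict that pumping inhibits hairs could mistake an effect of the medium for a general rule. Seedlings activated by AHA2 truncation acidify plates like yours and make shorter hairs than wild type, yet make longer ones on 10 mM MES. That reversal isn't established for fusicoccin, so pilot it first.

Run drug and solvent at both MES levels, with pH 5.7 and potassium matched. Compare finished hairs at one age, testing the treatment-by-buffer interaction across replicate plates. If stronger buffer reduces or flips the drug's effect, give the class both media.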